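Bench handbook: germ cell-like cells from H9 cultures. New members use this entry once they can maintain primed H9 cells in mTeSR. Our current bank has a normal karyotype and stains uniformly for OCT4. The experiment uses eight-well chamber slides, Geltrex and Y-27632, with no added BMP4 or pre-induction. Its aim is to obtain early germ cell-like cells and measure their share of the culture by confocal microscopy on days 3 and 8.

Cover the cells with medium containing 4% Geltrex 2 hours after seeding, while they are still in ROCK inhibitor. It is convenient to leave them overnight and add matrix when the inhibitor comes out, but a 24-hour start produces columnar epiblast-like cysts or squamous amniotic tissue without germ cell-like cells. Neither a different density nor a gel bed makes up for the delay.

1. Coat the chambers with 1% Geltrex for an hour or more at 37°C. This thin coat is enough for attachment.
2. Seed a single-cell suspension at 30,000 cells/cm² in mTeSR plus 10 µM Y-27632, and return it to 37°C. Write the time on the slide, because all later steps count from it.
3. At hour 2, gently change to mTeSR with 4% (v/v) Geltrex and 10 µM Y-27632. Mix it cold to prevent premature gelling. The inhibitor stays because the cells are still recovering from dissociation.
4. At hour 24, feed with the same mixture minus Y-27632. Renew it every day so that matrix remains present.
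5. Treat one chamber with 500 nM LDN193189 through the first two days as a negative control. Elsewhere, avoid BMP, WNT and TGF-β/NODAL inhibitors, as they suppress specification.
6. Fix spare slides at hours 24 and 36. ISL1-positive amnion-like cells should appear first, followed by the SOX17-positive, ISL1-negative neighbours they induce.
7. On day 3, look for irregular, mixed cysts, then co-stain TFAP2C, SOX17 and NANOG, because shape does not establish identity. Report positive cells over total cells. Expect a few percent, with roughly a fifth of cells TFAP2C/SOX17 double-positive by day 8. Mesoderm-like cells are normal.

Why timing matters is unresolved, and the best hour is uncertain. Whenever the line or lot changes, compare starts at 2, 12 and 24 hours by day 3 staining. These cells have not been shown to form gametes.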